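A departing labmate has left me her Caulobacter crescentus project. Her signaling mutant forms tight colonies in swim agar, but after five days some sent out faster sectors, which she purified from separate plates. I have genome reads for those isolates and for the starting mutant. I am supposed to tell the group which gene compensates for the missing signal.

Even a gene hit in every sector might simply help any Caulobacter cross this agar. Before ranking genes, I need independent wild-type colonies grown for five days under identical conditions, with their edges purified and sequenced alongside their own parent. After subtracting parental variants, I will mark genes mutated in both backgrounds as probable plate adaptations. Then I will group the mutant-specific changes by pathway, because the suppressors could each lie in a different gene. A few controls can miss an adaptation, so my picks stay provisional until rebuilt.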